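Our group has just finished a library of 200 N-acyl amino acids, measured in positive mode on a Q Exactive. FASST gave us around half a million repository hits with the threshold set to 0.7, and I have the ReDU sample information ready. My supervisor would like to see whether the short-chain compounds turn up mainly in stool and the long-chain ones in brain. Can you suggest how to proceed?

Leave ReDU until each hit has passed a second scoring on its original spectrum. FASST's score reflects a simplified peak list, and your compounds often yield just a few strong headgroup ions. Poor matches can thus pass, possibly outnumbering good ones, and browsing mirror plots will not remove them.

Pull every scan by its universal spectrum identifier, excluding those unavailable. Align unfiltered peaks one-to-one within 0.02 Da, scale both spectra alike, and evaluate Σ(aᵢbᵢ)/√(Σa² × Σb²), with matched intensities above the line and all intensities below. Demand more than 0.7 and, to begin with, three matched ions. Examine sparse sodium adducts manually.

Track the pass rate for each reference. If it varies with chain length, the original counts could invent the very trend your supervisor expects. Cross-search established libraries too, and report how many retained hits belong to queries matching isomers or other structures.

Finally, count stool and brain samples before and after rescoring, split by instrument type. Verify the compounds behind your conclusion against standards under identical conditions.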